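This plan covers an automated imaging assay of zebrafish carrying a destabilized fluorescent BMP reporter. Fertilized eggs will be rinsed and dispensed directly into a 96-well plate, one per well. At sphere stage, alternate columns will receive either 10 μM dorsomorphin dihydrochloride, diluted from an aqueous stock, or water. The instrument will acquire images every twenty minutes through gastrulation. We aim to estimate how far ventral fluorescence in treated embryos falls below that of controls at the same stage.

Take the chorions off all embryos before loading the plate. Leaving them on is reported to greatly weaken this treatment, probably by limiting drug access, so the imager could record a misleadingly small reporter response.

Apply 0.5 mg/mL pronase at roughly 3 hours, stop at the first collapsing chorions, and rinse three times. Load embryos gently into wells thinly lined with agarose, then dose at sphere. Calculate treated-to-control fluorescence ratios, expecting partial inhibition. Support for this precaution comes from a single laboratory, so reserve some drug and water wells for intact siblings to test it.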